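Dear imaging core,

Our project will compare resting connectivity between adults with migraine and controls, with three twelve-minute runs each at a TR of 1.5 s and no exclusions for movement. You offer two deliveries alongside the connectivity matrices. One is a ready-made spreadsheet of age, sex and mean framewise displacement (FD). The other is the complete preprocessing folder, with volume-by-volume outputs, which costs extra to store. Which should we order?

The difference that matters is whether a time series reaches you intact or already averaged. Averaging erases the order and unevenness of events. If those affect your outcome, two groups can look balanced on a nuisance without being so, and the summary gives you no way to find out.

People with migraine might hold rigidly still and then reposition, while controls fidget throughout. The spreadsheet could show them as equal, and you could report a motion effect as a feature of migraine. Nobody can tell you beforehand how large that bias would be, or its sign.

Order the folder. Similar mean FD establishes only similar average displacement, whereas people also differ reproducibly in how spiky, how rapid and how persistent their movement is. Extract magnitude and distribution features from every FD trace, together with Hurst estimates and wavelet variances. At your TR, levels 3 to 5 cover roughly 0.01–0.08 Hz, levels 1 and 2 the faster motion, and level 6 the slowest band. Average each feature over runs, standardize, and take principal components. Compare the groups on these and covary about five. Finally, test whether the features still predict residual connectivity, using partial least squares with permutations, and extend the set of components until they no longer do.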